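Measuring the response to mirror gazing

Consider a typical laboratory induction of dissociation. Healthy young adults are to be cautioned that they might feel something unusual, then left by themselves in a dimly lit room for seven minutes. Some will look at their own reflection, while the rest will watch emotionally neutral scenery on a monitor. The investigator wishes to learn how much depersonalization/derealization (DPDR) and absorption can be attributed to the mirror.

Emotionally neutral material can still be dissociating. Here, nature video elevates DPDR in average and high trait dissociators and elevates absorption whatever the trait level. The difference between groups can therefore understate or hide the mirror's effect. Whether the same happens in ordinary lighting, without a warning, at other durations or in patients is still unknown.

A factual article, read in the same room and light for the same time, produces no detectable DPDR increase. It does increase absorption in average and high dissociators, so its effects must still be measured.

Assess trait dissociation on a prior day. Obtain separate DPDR and absorption scores before and after every condition, and sample enough people to examine the control's change at each trait level. The design succeeds when the target score rises more with the mirror than with the control, high dissociators included.

A local pilot of mirror, video and reading checks the choice. A DPDR rise with both controls calls for reconsidering the room and warning. When video produces the larger rise, or the pilot is indecisive, choose reading.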